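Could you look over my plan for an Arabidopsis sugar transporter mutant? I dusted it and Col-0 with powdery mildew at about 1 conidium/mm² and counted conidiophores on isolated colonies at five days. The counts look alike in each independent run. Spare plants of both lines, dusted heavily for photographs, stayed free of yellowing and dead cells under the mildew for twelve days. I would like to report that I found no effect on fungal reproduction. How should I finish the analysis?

Go ahead with the counts you have. Sparse inoculation scored on day five can miss resistance in mutants that turn yellow or necrotic several days after infection, because a light dose may delay that response beyond harvest. Your heavily dusted plants showed neither symptom for twelve days, so that concern does not apply. Average conidiophores per colony within each plant, then compare genotypes with plants as replicates and run as a block. Report the difference and its confidence interval, stating the dose and scoring day.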